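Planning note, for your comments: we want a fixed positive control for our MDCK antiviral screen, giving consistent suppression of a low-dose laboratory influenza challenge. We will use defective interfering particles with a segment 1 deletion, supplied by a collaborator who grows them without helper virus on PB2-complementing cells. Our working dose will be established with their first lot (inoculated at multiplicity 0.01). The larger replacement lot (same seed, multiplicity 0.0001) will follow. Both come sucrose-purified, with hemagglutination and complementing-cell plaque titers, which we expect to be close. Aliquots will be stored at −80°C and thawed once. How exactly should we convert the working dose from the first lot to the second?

What has to stay constant between lots? It is suppression of your challenge. The obvious conversion matches plaque units per well, so I need to ask whether those units count everything that suppresses.

What do the two titers measure? Hemagglutination reflects total particles, whatever genomes they carry. Plaques on complementing cells count particles that can spread when given PB2 alone. Neither measures interference.

Could an interfering particle escape the plaque count? Yes. On PB2-complementing cells, your construct replicates like an ordinary virus. It can therefore generate new deletions in other segments, such as PB1 or PA. Particles carrying these cannot form plaques alone, but they can interfere once the challenge supplies the missing proteins.

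Would both lots contain the same share of them? I can't assume so. At multiplicity 0.01, any such particles in the seed have a better chance of early coinfection and amplification. At 0.0001, they are more likely to be lost. The first lot could thus owe part of its potency to passengers that the second lacks.

Would close titers reassure me? Only partly. Both assays are coarse, and a modest plaque deficit could conceal a substantial interfering population. Sucrose purification should reduce carried-over interferon, but will not reliably separate these particles. Identical storage and a single thaw make handling a small concern.

So I would not convert by either titer. I think a weaker second lot is a real risk, though I cannot predict the size of the difference. Reserve aliquots of the first lot, then run twofold dilutions of both side by side against your actual challenge, in three independent runs. Fit the volume giving half-maximal suppression for each. If the curves are parallel, multiply the old working volume by the second lot's half-maximal volume divided by the first lot's. If they differ in shape, use the second lot's volume that directly matches your original suppression.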